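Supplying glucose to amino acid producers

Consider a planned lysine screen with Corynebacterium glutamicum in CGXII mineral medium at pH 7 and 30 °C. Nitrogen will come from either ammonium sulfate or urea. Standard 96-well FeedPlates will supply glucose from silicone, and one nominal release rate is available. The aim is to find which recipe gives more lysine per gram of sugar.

Ammonium above roughly 20 mM halves measurable glucose delivery from standard plates in cell-free Wilms-MOPS medium at pH 7.5 and 37 °C, whereas “high release ++” silicone is barely affected. Should CGXII behave similarly, a shared rate would distort the ranking.

Shake three cell-free wells with ammonium and three without, matched for pH and osmolality, for 24 hours at 30 °C. Assay glucose, correcting for evaporation by weight. If the gap clearly exceeds 10%, measure a delivery curve for each recipe. Otherwise, use one curve measured with your own plate in CGXII.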